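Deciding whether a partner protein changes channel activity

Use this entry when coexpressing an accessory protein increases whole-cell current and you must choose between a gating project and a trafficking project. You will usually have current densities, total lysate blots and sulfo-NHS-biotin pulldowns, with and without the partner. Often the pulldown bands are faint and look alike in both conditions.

1. Establish that your exact channel can be labeled, because poor labeling can conceal a change in delivery. Look for predicted extracellular lysines that are not buried, salt-bridged, beside the membrane or covered by the partner.
2. Require a known surface version to label well above an ER-retained version. Orthologs and loading controls cannot establish this. If both checks pass, use the pulldowns.
3. Otherwise, image both conditions and both controls confocally with EGFP-CAAX, since this readout needs no reactive lysines. Select cells blind and fix acquisition and thresholding rules to limit bias.
4. For each cell, divide marker intensity in pixels exceeding both thresholds by all above-threshold marker intensity. Average across independent transfections, because cells vary widely.
5. Blot isolated plasma membranes, normalized to Na/K-ATPase, because overlap cannot prove insertion. Use the retained control and an ER marker to assess contamination.
6. Pursue trafficking if both measurements rise clearly. If current rises severalfold while both stay level, investigate channel activity. Modest delivery changes remain possible, since imaging is unvalidated for small differences.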